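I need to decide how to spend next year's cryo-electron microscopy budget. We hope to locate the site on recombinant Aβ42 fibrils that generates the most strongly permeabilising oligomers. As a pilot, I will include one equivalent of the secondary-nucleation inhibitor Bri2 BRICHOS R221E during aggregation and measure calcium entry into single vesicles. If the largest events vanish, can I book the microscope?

That result would not justify booking. In this system, BRICHOS suppresses those oligomers even once formed, so their silence cannot place their origin on fibrils. They probably arise without fibrils, though surfaces may contribute.

Halve an untreated midpoint sample, incubate briefly with one equivalent of BRICHOS or buffer, and count large events against a BRICHOS-only control. Expect a fall. Then fit oligomer and fibril kinetics across concentrations with primary nucleation included, compare seeded and unseeded reactions, and try an unrelated secondary-nucleation inhibitor. Commit the budget only if all three implicate fibrils.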